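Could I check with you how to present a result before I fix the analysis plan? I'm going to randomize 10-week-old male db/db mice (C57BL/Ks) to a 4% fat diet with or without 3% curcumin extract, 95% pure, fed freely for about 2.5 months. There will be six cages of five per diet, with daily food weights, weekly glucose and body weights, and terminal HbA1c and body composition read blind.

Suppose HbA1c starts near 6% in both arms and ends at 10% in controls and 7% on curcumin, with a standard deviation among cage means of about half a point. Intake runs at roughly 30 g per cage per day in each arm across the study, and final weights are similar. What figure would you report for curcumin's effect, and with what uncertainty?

A mouse first meeting this diet finds a strongly flavoured pellet and may eat less for a few days. In db/db mice, sustained undereating could lower glucose without any drug action. To explain three points of HbA1c, though, the restriction would have to be substantial and lasting. Your mice take roughly 6 g each per day in both arms and finish at similar weights, while the supplement dilutes calories by only about 3%. Unless one arm is crumbling much more food into the bedding, aversion is a poor explanation.

Meanwhile, each red cell accumulates glycated haemoglobin according to the glucose it meets over its life of roughly 40 days. After 75 days, essentially all the circulating cells were made on the assigned diet, and a brief early refusal or the stress of terminal handling leaves almost no trace. Curcumin can bind iron and might alter red cell turnover, but producing this gap through younger cells alone would take a lifespan shortened by roughly a third or more. That is unlikely, and your weekly glucose readings provide an independent check.

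I would report that curcumin lowered terminal HbA1c by 3.0 percentage points relative to control, with a 95% confidence interval of about 2.4 to 3.6. Diet is delivered by cage, so the standard error is 0.5 × √(2/6), or 0.29, with 10 degrees of freedom and a t multiplier of 2.23. Prespecify adjustment for baseline cage means, which may narrow the interval slightly. Describe the result as a smaller rise, one point versus four, since the treated mice did not improve from baseline.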